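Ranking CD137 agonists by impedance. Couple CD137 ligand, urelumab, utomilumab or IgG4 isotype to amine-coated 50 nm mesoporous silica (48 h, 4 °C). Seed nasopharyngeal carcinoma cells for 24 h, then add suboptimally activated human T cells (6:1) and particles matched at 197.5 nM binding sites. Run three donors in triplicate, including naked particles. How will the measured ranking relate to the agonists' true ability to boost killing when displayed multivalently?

Impedance mainly reports the coverage and attachment of the carcinoma cells. T cells adhere weakly and contribute little, so a fall relative to controls is a reasonable measure of killing. Silica could disturb the monolayer or activate T cells, but it would have to do so differently between conjugates to reorder them. Naked and isotype particles should expose any substantial carrier effect.

Coupling might handicap the antibodies, since random attachment can bury binding arms and make the ligand look better by comparison. However, antibodies generally tolerate cold immobilisation, and the ligand also faces obstruction of its binding surfaces. A 50 nm particle can carry roughly tens of antibodies, so even losing half their sites would leave it multivalent. The nominal 197.5 nM is also well above the antibodies' nanomolar to tens-of-nanomolar dissociation constants, before allowing for avidity. A reversal would probably require severe, selective inactivation, and nothing described suggests that. Particle display should actually help utomilumab, which depends heavily on cross-linking.

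The generous dose could instead bring all three agonists to a common ceiling. This would conceal differences in potency, but differences in maximal signalling could remain. Suboptimal activation leaves room for costimulation, and continuous recording can distinguish killing rates even if the wells eventually clear to the same extent.

The measured ranking should therefore broadly follow the agonists' true ability to boost killing on these particles at this dose. The useful comparison is the rate or integrated extent of killing, normalised to impedance just before T-cell addition and referenced to isotype particles within each donor. Close results should be treated as ties. If the ligand comes first, that most likely reflects a real advantage in this format.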